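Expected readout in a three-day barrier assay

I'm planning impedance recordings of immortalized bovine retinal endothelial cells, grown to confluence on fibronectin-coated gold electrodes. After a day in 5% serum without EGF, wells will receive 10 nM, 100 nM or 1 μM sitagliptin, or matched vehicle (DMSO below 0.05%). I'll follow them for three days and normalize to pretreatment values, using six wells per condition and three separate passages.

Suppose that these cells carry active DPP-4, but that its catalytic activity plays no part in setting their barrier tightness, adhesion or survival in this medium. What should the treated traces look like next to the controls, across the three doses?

Impedance responds to how strongly the monolayer obstructs current, which depends on junction tightness, the gap beneath the cells, membrane capacitance and electrode coverage. By the stated assumption, inhibiting DPP-4 changes none of the properties that matter here. A separation between traces would therefore need another route.

The main candidate is an action of sitagliptin on a different protein. It inhibits DPP-4 at roughly tens of nanomolar, so these doses run from partial to nearly complete inhibition. Its relatives DPP-8 and DPP-9 require roughly tens of micromolar or more, leaving them little affected even at 1 μM. An unknown target cannot be strictly excluded, but it would need to be both sensitive at these concentrations and important to the barrier, which is unlikely for so selective a drug.

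Dosing itself could also move the signal, because handling and temperature changes briefly disturb a monolayer. Vehicle wells experience the same disturbance, however, and the DMSO is both low and matched. Micromolar drug adds negligible conductivity to a medium containing roughly 150 mM salt.

The traces at 10 nM, 100 nM and 1 μM should therefore overlap the vehicle trace throughout the three days, within ordinary well-to-well scatter and without any ordering by dose. All will start at a normalized value of 1, may show a brief dosing transient, and may drift together as the cultures age. The treated-to-vehicle ratio should stay close to 1.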